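In array tomography of resin-embedded brain, a trusted antibody can fail almost completely when tissue history or processing changes. PSD-95 clone K28/43 labels synapses well in formaldehyde-fixed, LR White-embedded mouse and surgical human cortex. In identically processed autopsy cortex, it gives very sparse labeling with no specific signal, although some sibling clones from the same immunization still label synapses. Keeping the standard clone and counting puncta would therefore wrongly suggest that nearly all excitatory synapses were gone. In osmium-treated mouse cortex, K28/43 instead gives dense nonspecific labeling. These failures are known only qualitatively, and the cause of the autopsy failure is unknown.

Before counting synapses in new material, stain it alongside known-good tissue with your clone, an independent antibody to the same target, and an antibody to synapsin. Use serial 70 nm sections. Real PSD-95 puncta lie beside synapsin and usually span at least two sections. Discount nuclear labeling and autofluorescent lipofuscin.

If your clone fails, screen its siblings, including archived ones, on that exact material. For PSD-95 in autopsy cortex, use K28/37, K28/74 or K28/77, none of which is established as best. All three also label mouse and surgical cortex, so use one clone across cohorts. In osmium-treated mouse cortex, use K28/38, K28/74, K28/86 or K28/91, although immunogold labeling is usually sparse even with these.

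Success in blots or conventional immunohistochemistry is a poor guide to array tomography. With many candidates, prescreen on transfected cells fixed in formaldehyde and embedded in LR White, which predicts success better. Expect about 60% of those passing to work on standard brain sections, against roughly 15% without prescreening for a target such as Homer1. About 5–15% of those rejected would have worked, and some clone families yield nothing. Don't count on this screen to predict performance in autopsy or osmium-treated tissue.

K28/43 remains suitable for standard formaldehyde-fixed, LR White sections of mouse and surgical cortex. It isn't established whether the autopsy failure and sibling rescue extend to other targets or unembedded sections, so check there too. Nor is it established that working clones recover the densities seen in surgical tissue.

Let the side-by-side staining decide. If both antibodies to the target agree at synapses in both tissues, keep your clone. If only yours fails on the new material, screen other clones there. If both fail, examine preservation and processing before concluding that synapses were lost.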